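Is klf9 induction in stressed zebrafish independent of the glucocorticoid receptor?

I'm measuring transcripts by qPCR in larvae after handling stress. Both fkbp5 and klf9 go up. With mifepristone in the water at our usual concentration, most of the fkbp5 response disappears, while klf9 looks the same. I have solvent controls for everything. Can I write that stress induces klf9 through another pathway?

**Best answer:** Test whether your mifepristone dose prevents cortisol from inducing klf9 before you write that. Targets of one receptor can reach their ceilings at widely separated hormone levels. Whatever activity escapes the drug might be too weak for fkbp5 and still plenty for klf9. I don't know whether they rank that way in your larvae, but you can check.

Expose unstressed larvae to a cortisol dilution series, going low enough that klf9 matches the solvent control, and assay both genes at your usual time. Locate your drug-treated fkbp5 value on its curve to estimate the remaining cortisol activity. If klf9 is still on its plateau at that dose, you would expect your result even with complete receptor dependence.

Next, find a tolerated mifepristone concentration that holds klf9 near baseline against enough cortisol to induce it fully and cover the stress surge. Repeat with undisturbed, stressed and cortisol-treated groups, each with drug or solvent.

Should no tolerated concentration work, say that receptor involvement cannot be excluded, and consider a receptor mutant.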